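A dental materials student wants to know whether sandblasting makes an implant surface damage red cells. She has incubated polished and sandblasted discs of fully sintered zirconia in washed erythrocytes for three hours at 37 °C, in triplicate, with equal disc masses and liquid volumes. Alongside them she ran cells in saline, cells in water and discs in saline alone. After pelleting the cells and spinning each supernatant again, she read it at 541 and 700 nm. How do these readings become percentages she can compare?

Begin with what releases the hemoglobin. Cells can break through handling and aging, through contact with a surface, or because the material changes the liquid around them. That last contribution can keep growing when a ceramic dissolves or exchanges ions, which is why calcium magnesium silicates need readings at both 1 and 24 hours. These discs are sintered zirconia, which is practically inert in saline. The ordinary three-hour endpoint is therefore suitable, and the calculation follows from her existing readings.

First, absorbance at 541 nm contains both hemoglobin absorption and scattering by debris. Hemoglobin absorbs very little at 700 nm, so the difference approximately removes scattering:

D = A541 − A700.

Second, the liquid and anything left by blasting may contribute a background. Subtract the matching cell-free reading, using disc-only tubes for samples and plain liquid for controls:

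A = D − D_blank.

Third, within the instrument's linear range, A is proportional to the number of broken cells. Suppose each tube holds N cells, each broken cell contributes k, and a fraction s breaks without any disc. The saline control gives A_negative = kNs. Water breaks every cell, so A_positive = kN.

Fourth, let the disc break a fraction h of the cells that would otherwise survive:

A_sample = kNs + kNh(1 − s).

Subtracting the negative control leaves kNh(1 − s), while the gap between the controls is kN(1 − s). Their ratio is h, so:

Hemolysis (%) = 100 × (A_sample − A_negative)/(A_positive − A_negative).

The cancellation requires the same cell number and incubation time in samples and controls.

Finally, she should calculate this for every tube and compare the mean and spread for the two finishes. By convention, below 2% is non-hemolytic and above 5% is hemolytic. She can classify both finishes now, stating the three-hour exposure in her report.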